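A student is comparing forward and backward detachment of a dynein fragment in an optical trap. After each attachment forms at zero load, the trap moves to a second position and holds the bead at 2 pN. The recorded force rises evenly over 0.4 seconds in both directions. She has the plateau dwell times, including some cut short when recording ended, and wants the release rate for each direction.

Each observation consists of a rise followed by a hold. If the release rate k depends only on the present force, survival obeys dS/dt = −k(F)S.

That premise can fail when a trap jump delivers thousands of pN/s. The spike may alter the bond and create an asymmetry absent under slow ramps, although the evidence covers just one dynein fragment. Here, loading runs at 2 pN divided by 0.4 s, or 5 pN/s. This is already the pace of a slow ramp, and there is no spike, so ordinary dwell analysis applies.

Start the clock on arrival at the plateau. Conditioning on survival to that moment cancels losses during the rise, leaving S(t) = exp(−kt).

An observed release contributes k exp(−kt) to the likelihood, while an interrupted record contributes exp(−kt). With n releases and total attached plateau time T, including interrupted records, the product is L = kⁿ exp(−kT). Setting the derivative of ln L to zero gives k = n/T, with standard error approximately k/√n.

She should check that survival looks exponential, calculate n/T for each direction, and compare the rates directly.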